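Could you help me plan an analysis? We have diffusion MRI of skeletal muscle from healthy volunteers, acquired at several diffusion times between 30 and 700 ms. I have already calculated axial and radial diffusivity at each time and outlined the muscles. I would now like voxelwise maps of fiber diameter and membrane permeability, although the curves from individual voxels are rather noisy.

Use the random permeable barrier model, and take most care over its free diffusivity, D0. Setting D0 equal to axial diffusivity (AD) steadies the fit but probably overestimates D0, which shrinks diameters and inflates permeability.

1. Average each volunteer's radial diffusivity over a large muscle region at each time. Fit D0, membrane time scale τ and membrane density ζ freely.
2. Divide that D0 by mean AD above 50 ms. Healthy legs give about 0.9, but this lacks histological confirmation, so calculate your own ratio.
3. Fix each volunteer's D0 at the cohort ratio times their mean AD. Bound τ around the regional estimates, typically 350–750 ms.
4. Match each voxel against 100 random dictionaries of 1,000 curves, with ζ from 0.1 to 3 and independent noise matching your data. Take the median of the best matches and calculate diameter as 2√(D0·τ)/ζ.
5. Refit with D0 shifted by ±10%, and compare your histograms with random parameter draws, which also look realistic.

Base your comparisons on diameter. The permeability map will mostly reflect D0 and your τ bounds.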